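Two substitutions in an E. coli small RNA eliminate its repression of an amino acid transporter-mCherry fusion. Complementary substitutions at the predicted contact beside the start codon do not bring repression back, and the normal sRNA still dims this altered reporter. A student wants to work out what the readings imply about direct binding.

Suppose those sRNA bases contact two places on the transcript. Mutating them breaks both contacts. Altering one place gives the mutant sRNA one contact and leaves the normal sRNA the other. Rescue can therefore fail, and normal repression persist, although the predicted site is real.

It follows that a full switch would require repairing both. Search the leader and early codons for further complements, including weak ones. Compensate each alone and both together, then test both sRNAs against each reporter's empty-vector baseline. Until then, the readings cannot exclude direct binding.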